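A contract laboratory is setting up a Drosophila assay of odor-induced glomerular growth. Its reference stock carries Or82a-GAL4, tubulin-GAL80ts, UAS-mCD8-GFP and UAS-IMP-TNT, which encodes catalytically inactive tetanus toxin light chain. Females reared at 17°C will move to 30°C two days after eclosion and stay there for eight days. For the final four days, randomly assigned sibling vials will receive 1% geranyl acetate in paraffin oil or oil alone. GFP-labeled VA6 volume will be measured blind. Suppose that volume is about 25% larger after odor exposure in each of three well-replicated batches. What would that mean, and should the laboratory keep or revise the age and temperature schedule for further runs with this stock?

We start the odor when these females are six days old, which deserves thought because growth in some glomeruli can be induced only during roughly the first two days of adulthood. But that window needn't apply to every glomerulus, and a repeatable 25% difference would be direct evidence that VA6 still responds in this stock, unless something else we've added produces it.

Could the toxin be doing something? Silencing sensory neurons might hold an early window open, but our light chain is catalytically inactive, so we have no good reason to expect blocked release. GAL80ts also represses it during the first two days. The cold slows maturation, yet four days at 30°C follow before exposure, so we can hardly regard these flies as newly eclosed. Heat increases evaporation and may alter baseline volume, but both groups share it. At most, these factors limit how far we generalize to other stocks and temperatures.

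We should also ask about GFP, since it defines the boundary we measure. It has four days to accumulate before exposure and eight before imaging, equally in both groups. Odor could conceivably change its brightness, but VA6 is a compact, well-outlined structure, and we would need about an 8% error in every dimension to mimic this effect. The label won't tell us whether synapses were added, but the assay only claims volume. Paraffin oil and its trace volatiles are in the controls too, while randomized sibling vials, blinding and three batches make vial effects or scoring bias unlikely.

We can be fairly confident that geranyl acetate enlarges VA6 in this stock when given from days six to ten, so the glomerulus remains plastic at that age under these conditions. We should keep the age and temperature schedule unchanged.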